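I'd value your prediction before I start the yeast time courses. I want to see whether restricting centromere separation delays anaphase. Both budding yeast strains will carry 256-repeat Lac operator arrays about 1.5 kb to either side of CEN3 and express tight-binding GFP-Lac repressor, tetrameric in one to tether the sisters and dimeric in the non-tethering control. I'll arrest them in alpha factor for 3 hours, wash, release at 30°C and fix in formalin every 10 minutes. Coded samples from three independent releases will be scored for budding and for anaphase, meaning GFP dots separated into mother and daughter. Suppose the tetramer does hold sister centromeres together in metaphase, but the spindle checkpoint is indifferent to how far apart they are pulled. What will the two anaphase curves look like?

The main thing to consider is that your tether acts on the same dots you use to score anaphase. If tetramer bridges kept the sisters together after cohesin cleavage, you would see an apparent delay even with a satisfied checkpoint. To matter, though, they would have to resist for a good fraction of your 10-minute sampling interval. These are noncovalent links that can peel apart one after another under load. In metaphase they have help from surrounding cohesin, which keeps the operators close enough to rebind. Once that is gone, sustained spindle pulling should separate them quickly, and elongation carries the freed operators out of reach. Any lag is likely to be small at your resolution.

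Tightly bound repressor arrays could also slow replication or disturb the nearby kinetochore. However, both strains carry the same arrays and tight-binding repressor, so that burden should be largely shared, and the arrays lie outside the small point centromere. Your mother-and-daughter criterion also keeps the control's brief metaphase dot splitting from being scored as early anaphase.

I expect essentially superimposable curves. As a rough guide, both strains should bud at 30 to 45 minutes, begin anaphase around 60 minutes and peak around 70 to 90 minutes, then decline as the cells divide. Aligning them on budding will correct for any small difference in release. The tetramer strain should show fewer split dots in metaphase, but reach anaphase on the same schedule as the dimer control.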